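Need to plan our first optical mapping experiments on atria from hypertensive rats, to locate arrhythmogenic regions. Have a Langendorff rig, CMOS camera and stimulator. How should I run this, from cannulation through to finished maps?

Start with intact hearts, practising on normotensive rats before comparing age-matched groups.

1. Heparinise, anaesthetise deeply, excise into cold buffer and cannulate the aorta within three minutes, avoiding bubbles.
2. Perfuse oxygenated Tyrode's at 37°C, pH 7.4 and 70 to 80 mmHg. Hypertensive hearts may need more pressure. Stabilise for 15 minutes.
3. Stop motion with 10 µM blebbistatin, mixed into warm buffer to prevent crystals and protected from light.
4. Load about 5 µM di-4-ANEPPS over five to ten minutes. Excite near 530 nm and collect above 600 nm.
5. Record at 1,000 frames per second or faster, with roughly 100 µm pixels. Photograph a ruler for calibration.
6. Pace an appendage with 2 ms pulses at twice threshold, shortening from 150 ms until capture fails. Measure refractoriness with extrastimuli, then try ten two-second, 50 Hz bursts.
7. Mask, invert and lightly smooth the signals, averaging only regular beats. Map activation, conduction velocity and APD80, plus phase during arrhythmia.

Look for regions where slowing, block or initiation recurs from two pacing sites, then fix them for histology.

If ventricular fluorescence obscures atrial repolarisation, ablate the AV node. Switch to isolated, superfused atria if you need better posterior access.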